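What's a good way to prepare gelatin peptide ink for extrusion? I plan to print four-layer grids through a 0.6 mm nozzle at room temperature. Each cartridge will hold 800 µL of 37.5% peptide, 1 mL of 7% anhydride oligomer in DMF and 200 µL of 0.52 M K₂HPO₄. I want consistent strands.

Best answer: You have two processes sharing one tube, the spreading of a strong salt and the hardening of a polymer. If the first produces solids, even briefly, letting it overlap with the second can lock them in place.

Concentrated phosphate gives a white precipitate with these peptides, probably by salting them out. Cross-linking at that stage makes weak, irregular gel, and you could waste days adjusting the printer for a fault in the ink.

Keep the processes apart by adding the oligomer last. Phosphate last would still let them overlap. Mix peptide and phosphate thoroughly for at least 30 s to redissolve the precipitate, and don't move on until the liquid is completely clear. Your amounts give a 104 mM premix, which suits printing. Now add the oligomer, start a timer, vortex for 5 s and load the cartridge promptly.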